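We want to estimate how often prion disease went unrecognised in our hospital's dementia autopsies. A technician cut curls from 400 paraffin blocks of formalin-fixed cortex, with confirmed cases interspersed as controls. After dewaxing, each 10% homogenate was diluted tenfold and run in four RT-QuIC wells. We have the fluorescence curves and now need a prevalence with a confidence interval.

A tenfold dilution of 10% homogenate is 10⁻² tissue. Dewaxed brain amplifies at that concentration, but in some laboratories negatives react too.

With prevalence p, sensitivity s and false-positive rate f, the expected reactive fraction is q = ps + (1 − p)f. When p is small, f can dominate, and a confidence interval will not reveal it.

Two sources feed f. Random reactions may fade on repetition, whereas microtome carry-over can recur even in fresh homogenate. So first recut reactive blocks, trimming the surface with one new blade and sampling with another.

Next, titrate known positives, including weak ones, and dozens of identically processed negatives from 10⁻² to 10⁻⁸. Fix the dilution that separates them best, starting with 10⁻⁴ (homogenate diluted 1:1,000).

Retest the archive there. Count samples whose average well maximum exceeds the negatives' mean plus five standard deviations, with at least two of four wells rising. Lone wells require four more, judged together. Refer reactivity confined to concentrated homogenate for immunohistochemistry.

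Finally, measure s and f on independent known samples and calculate p = (q − f)/(s − f), bootstrapping all three inputs for the interval.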